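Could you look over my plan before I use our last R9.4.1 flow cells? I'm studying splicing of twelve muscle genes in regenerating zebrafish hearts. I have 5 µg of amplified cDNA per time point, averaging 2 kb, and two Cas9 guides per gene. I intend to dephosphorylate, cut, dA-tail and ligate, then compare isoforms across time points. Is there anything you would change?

Yes, make the existing 3′ ends unligatable before anything else. Short cDNA carries a great many hydroxyls that phosphatase won't touch. They seem to attach to just one adapter strand, so expect more than half your pores to register adapter and few to read. Extra washing won't help.

Give 2 µg two hours at 37 °C with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Stop the reaction (75 °C, 20 minutes) and purify on beads.

Continue with heat-labile phosphatase (37 °C, 30 minutes), inactivation (80 °C, five minutes) and 10 pmol of Cas9-guide complex (37 °C, 15 minutes).

Cas9 clings to its product, so remove it with thermolabile protease (56 °C, 10 minutes, then 70 °C, 15 minutes, as your enzyme allows). That is worth about fourfold in yield. Finish with tailing, ligation and a 0.4× bead cleanup using Short Fragment Buffer.

Try one time point first. These expectations rest on abundant human repeats, and twelve genes may yield far less. If adapter persists, revisit blocking. If pores are mainly empty, you probably have too little adapted target.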